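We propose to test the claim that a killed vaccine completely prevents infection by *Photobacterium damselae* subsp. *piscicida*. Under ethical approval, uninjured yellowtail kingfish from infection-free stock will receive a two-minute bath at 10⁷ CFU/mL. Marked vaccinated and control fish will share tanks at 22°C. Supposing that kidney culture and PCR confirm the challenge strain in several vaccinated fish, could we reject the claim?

This design asks an external agent to cross an unbroken surface, which often makes targets seem less vulnerable than they are. That may well happen here. Probably because skin and mucus restrict entry, short baths give low, irregular mortality in intact kingfish even at your concentration. Anyone estimating percent protection would want a 1–2 mm tail cut under anesthesia, after which deaths track dose.

However, restricted entry misleads by producing negatives, and your conclusion rests on positives. It cannot put bacteria into a vaccinated fish's kidney. Spread to uninjured tankmates is rare, and an infection acquired that way would contradict the claim equally. Proceed with intact fish in shared tanks, and reject complete protection if those infections are confirmed.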